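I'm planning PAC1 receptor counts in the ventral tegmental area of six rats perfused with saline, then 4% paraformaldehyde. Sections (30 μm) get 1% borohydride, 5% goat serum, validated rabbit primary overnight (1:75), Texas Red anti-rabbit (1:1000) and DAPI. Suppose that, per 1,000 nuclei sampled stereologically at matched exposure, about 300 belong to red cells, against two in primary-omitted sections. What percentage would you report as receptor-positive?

The obvious reading is 300 out of 1,000, or 30%. What could undo that is red signal unrelated to the primary antibody, since aldehyde-fixed brain can fluoresce by itself and a secondary can stick to tissue. To matter, those sources would have to push dozens of cells per thousand over your scoring threshold.

Your primary-omitted sections measure exactly that. They have the same fixation, secondary and exposure, and they give two cells per thousand. That is 0.2% of nuclei, or less than 1% of your positive count, which fits with the borohydride and goat serum doing their jobs. Subtracting it gives 29.8%, a change much smaller than the sampling standard error of roughly 1.5 percentage points on 1,000 nuclei. With a validated primary, the remaining labelling can reasonably be assigned to PAC1.

So the simple reading holds. Calculate the percentage for each rat, give the mean and standard deviation across the six, and report that about 30% of DAPI-stained cells in the ventral tegmental area are PAC1 receptor-positive.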